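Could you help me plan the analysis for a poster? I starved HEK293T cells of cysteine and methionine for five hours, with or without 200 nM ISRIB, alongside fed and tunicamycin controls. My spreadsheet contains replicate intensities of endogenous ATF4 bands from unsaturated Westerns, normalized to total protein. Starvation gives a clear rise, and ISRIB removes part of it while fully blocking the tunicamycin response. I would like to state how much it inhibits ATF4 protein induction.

You can use the ordinary calculation. Inhibition gets overstated under this starvation when a 5′UTR-luciferase reporter stands in for ATF4, because its signal can reach baseline while protein remains. Your measurements are already of endogenous protein, so that concern does not apply.

For each replicate, subtract the starved-plus-ISRIB intensity from the starved intensity, then divide by starved minus fed. Put the mean and spread on the poster, with the dose and time, and describe the inhibition as partial. Your tunicamycin control shows that the compound was active.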